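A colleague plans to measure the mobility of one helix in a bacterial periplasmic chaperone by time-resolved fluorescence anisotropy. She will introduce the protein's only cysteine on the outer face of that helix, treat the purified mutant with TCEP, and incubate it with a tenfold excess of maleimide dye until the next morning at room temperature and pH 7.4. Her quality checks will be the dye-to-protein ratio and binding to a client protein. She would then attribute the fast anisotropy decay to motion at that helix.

The overnight incubation stands out, because it lets excess maleimide label lysines and the amino terminus even in a protein with no free cysteine. Such a conjugate can still bind its partner and show a respectable dye ratio, so both checks could pass while the decay reports on scattered sites.

Nor is her thiol assured. Cytochrome b5 T70C remains a disulfide dimer after TCEP, perhaps through unsuitable treatment conditions, whereas 10 mM DTT reduces it. Her chaperone needs its own test.

She should reduce with 10 mM DTT for 30 minutes at room temperature, desalt thoroughly so that DTT cannot consume the dye, and label at once with a fivefold excess for two hours. Untreated and freshly desalted samples belong side by side on a nonreducing gel, where the latter should be essentially all monomer. Cysteine-free chaperone labeled in parallel should remain almost dark. Finally, she should analyze tryptic peptides by tandem mass spectrometry, searching cysteine, lysine and the amino terminus for dye.

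I recommend booking the anisotropy measurements after that map shows the cysteine as the sole site.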